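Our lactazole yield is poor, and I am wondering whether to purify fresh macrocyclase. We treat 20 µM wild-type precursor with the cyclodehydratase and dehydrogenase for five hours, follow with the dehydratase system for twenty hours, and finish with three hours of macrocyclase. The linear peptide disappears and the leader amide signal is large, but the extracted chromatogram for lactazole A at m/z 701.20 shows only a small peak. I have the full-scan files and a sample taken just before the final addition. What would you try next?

Your macrocyclase is probably fine, because leader release indicates that rings are forming. Most of the product should be at m/z 692.20, outside the trace you extracted.

During twenty hours without the macrocyclase, the dehydratase can convert all five serines left after azole formation. One of those normally survives, but it is only slow to react. Cyclization then gives mainly Dha4-lactazole, one water below native.

First, reopen the files and extract 692.20, 701.20 and 710.21 with windows of about 0.1 m/z. Next, run your saved sample. Relative to the azole intermediate, expect a loss of about 90 Da, whereas the native pattern would give 72 Da. Then fragment the 692.20 ion to locate the additional dehydration.

To make lactazole A itself, combine all enzymes from the beginning at 1–2 µM each, with 10 µM compatible glutamyl tRNA, its synthetase, glutamate and Mg-ATP, overnight at 25 °C. Verify the product against an authentic standard. Avoid merging only your last two steps, which mainly gives the +18 Da product. Competition between dehydration and ring closure is the likely reason, although that is inferred from endpoints, and a time course would let you test it.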